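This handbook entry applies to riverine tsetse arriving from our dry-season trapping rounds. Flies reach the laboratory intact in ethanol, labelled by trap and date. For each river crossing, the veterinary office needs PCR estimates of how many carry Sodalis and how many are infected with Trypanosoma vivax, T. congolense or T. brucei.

1. Cut off the head, proboscis attached, with a fresh blade to prevent carryover.
2. Extract only this piece. Swallowed trypanosome DNA reportedly leaves heads within 24 hours but lingers in abdomens for up to eight days, inflating whole-fly prevalence.
3. Screen for all four organisms. Heads yield each, including T. brucei far more often than gland dissection suggests.
4. Archive the body, because those timings are preliminary and paired testing provides a check.
5. Report positivity as an infection proxy, since same-day meals can register and midgut-only infections cannot.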